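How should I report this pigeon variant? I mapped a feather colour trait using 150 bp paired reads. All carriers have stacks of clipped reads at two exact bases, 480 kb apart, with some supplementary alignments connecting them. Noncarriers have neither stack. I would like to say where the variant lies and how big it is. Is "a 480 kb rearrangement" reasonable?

Not yet, because one site could be untouched. Reads from carrier DNA that the reference lacks can stick to a small repeat elsewhere, always clipping where the resemblance stops.

Run long-range PCR across each site in homozygous carriers and noncarriers, allowing for oversized products, and sequence those with long reads. Put the recovered allele into your reference where its flanks match, then realign everyone. If it explains everything, both stacks go away. Otherwise, suspect your assembly or a second variant. For now, say only that trait-associated clipped reads map to these positions.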